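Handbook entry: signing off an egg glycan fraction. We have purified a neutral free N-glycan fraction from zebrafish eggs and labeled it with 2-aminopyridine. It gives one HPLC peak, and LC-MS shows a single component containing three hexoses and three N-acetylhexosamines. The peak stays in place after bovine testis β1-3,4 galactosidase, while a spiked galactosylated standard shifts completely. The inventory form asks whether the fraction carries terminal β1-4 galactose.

The usual reading is correct for this fraction, so enter "absent."

1. Check the hexose count before signing. An unmoved zebrafish peak can mislead when an antenna carries an extra β1-4 galactose on the galactose of Lewis x. That cap withstands the bovine enzyme and also keeps α1-3,4 fucosidase from removing the fucose. However, each capped antenna needs two hexoses in addition to the core mannoses.
2. Assign the hexoses you have. The N-glycan core takes all three, which leaves none for an antenna galactose or a cap. The fraction also has no fucose and no second component that could hide one.
3. Compare the digest with its inactive-enzyme control as usual. The shifted standard shows that the enzyme was active, and the stationary sample agrees with its composition.
4. File the mass spectrum with the chromatograms, because the composition is what makes this negative secure.
5. Close the record without further digests, methylation analysis or NMR. Those would be looking for a residue that the mass has already excluded.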